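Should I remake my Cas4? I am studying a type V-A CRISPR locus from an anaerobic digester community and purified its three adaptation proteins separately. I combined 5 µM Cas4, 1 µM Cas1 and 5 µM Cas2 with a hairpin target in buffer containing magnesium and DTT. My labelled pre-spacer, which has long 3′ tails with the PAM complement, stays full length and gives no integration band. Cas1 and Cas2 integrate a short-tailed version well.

Hold on to that preparation, because your Cas1 may be turning it off. This can happen with separately purified type V-A proteins even when Cas4 is in fivefold excess, although some type I Cas4 enzymes need Cas1 to work. Your short-tailed substrate bypasses trimming, which would explain its success.

Incubate the long substrate with Cas4, both with and without Cas1. Cleavage only in the absence of Cas1 points to inhibition. Include a catalytically dead Cas4 to rule out a contaminant.

If that is the pattern, change your order of addition. Let 5 µM Cas4 work by itself on about 10 nM DNA at 18 °C for half an hour. Reduce the dose or time if the DNA disappears, since full-site integration prefers tails of 4–6 nucleotides and fails below 3. Follow with 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin at 30 °C for another half hour. You could instead purify a co-expressed complex of all three.

This effect is documented in only one system, so run your original mixture beside the staged one.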